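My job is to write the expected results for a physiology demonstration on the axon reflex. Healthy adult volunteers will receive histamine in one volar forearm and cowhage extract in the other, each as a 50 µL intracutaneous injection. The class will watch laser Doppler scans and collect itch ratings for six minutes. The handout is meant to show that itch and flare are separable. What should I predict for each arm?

The familiar contrast comes from experiments that deliver one of these agents differently. Whenever a stimulus is moved to a new route, it may meet nerve endings that it previously missed, and the familiar result may no longer apply.

Here, the quiet arm relies on what cowhage does on spicules, where vasodilation covers only about 1 cm². Our syringe probably carries it to deeper mechano-insensitive C-fibres, which drive spreading flare. Whatever the explanation, I should predict flare in both arms, with something like 14 cm² for cowhage and more pain than spicules cause. Students could leave believing that itch always brings flare.

I will explain in the handout that cowhage is nearly flare-free only on spicules. To keep matched injections, I will ask that we replace the extract with β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Either should itch without widespread flare, although BAM8-22 may leave a small red spot. We will rehearse with a vehicle control, scanning at baseline, 1.5 and 3.5 minutes.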